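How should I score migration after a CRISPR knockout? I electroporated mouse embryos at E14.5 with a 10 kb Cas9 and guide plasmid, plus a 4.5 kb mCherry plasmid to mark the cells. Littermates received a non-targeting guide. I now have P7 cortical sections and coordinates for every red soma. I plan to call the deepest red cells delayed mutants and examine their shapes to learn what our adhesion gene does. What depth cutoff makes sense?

Best answer: Hold off on a cutoff, because your deepest red cells are the likeliest never to have received Cas9.

You might expect a large plasmid to dilute out first and stay in early-born, deep neurons. It actually favors later-born, superficial ones. Tissue seems to sieve DNA like a gel, so small plasmids reach older cells already leaving the ventricle, while large ones mainly enter cells at its surface, whose progeny settle nearest the pia. Expect overlapping bands with means a few tens of micrometers apart, even with your control guide.

For existing sections, stain for Cas9 or loss of your protein. Then repeat the experiment as follows.

1. Above all, match plasmid lengths by using a reporter of about 10 kb. Mismatch them only when you want staggered cohorts.
2. Run each preparation uncut on a gel to confirm similar supercoiling, and handle stocks cold.
3. Give fluorescent plasmids equal molarity by making mass concentration proportional to length, with total DNA at or below about 4 µg/µL. This alone leaves the bias intact.
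4. If a large reporter is too dim, or you want the cohorts in distinct colors, combine a small Cre-switchable two-color reporter at about 2 µg/µL with a larger Cre plasmid at 15–25 ng/µL. Switched cells tend to be more superficial, although switching does not prove editing. Titrate each Cre stock between hemispheres toward equal color counts. Around 150 ng/µL can erase the unswitched color and dim the other.
5. Measure soma distances from the pia and compare populations within each brain, since field strength and embryo age vary. Animals are your replicates.
6. Verify that a size-matched fluorescent pair shows no offset. Swap fluorophores too, because deeper cells are generally dimmer.

The evidence comes from few brains, penetration is inferred from expression, and size is better supported than supercoiling. No formula predicts the offset, so pilot your own pair.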